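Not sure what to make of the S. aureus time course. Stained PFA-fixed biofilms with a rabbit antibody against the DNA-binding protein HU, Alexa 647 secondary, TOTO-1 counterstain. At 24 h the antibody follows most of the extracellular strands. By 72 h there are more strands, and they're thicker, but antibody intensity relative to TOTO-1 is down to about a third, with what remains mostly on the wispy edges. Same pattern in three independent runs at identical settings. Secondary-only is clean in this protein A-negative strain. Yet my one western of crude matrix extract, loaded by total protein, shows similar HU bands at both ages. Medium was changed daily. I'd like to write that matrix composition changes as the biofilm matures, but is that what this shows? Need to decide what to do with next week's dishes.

Not yet. My best bet is that the antibody reaches HU less well in the thick 72 h strands. TOTO-1 is far smaller than IgG, and both the edge staining and the unchanged western fit restricted access. HU could also be masked by other matrix components or PFA crosslinks. A real fall in HU per unit DNA remains possible, because a western loaded by protein would miss DNA accumulating faster than HU.

I'd split next week's dishes three ways, with both ages in each:

1. Test access first. Stain 5 to 10 µm cryosections alongside your usual whole mounts. Recovery on cut faces points to penetration. Include an anti-dsDNA antibody as a size-matched control, imaged without TOTO-1 in case they compete. If that also misses the thick strands, their darkness says little about HU content.
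2. Test masking. Compare your usual protocol with adding primary before fixation, and with a brief, titrated DNase I treatment that loosens strands without removing them. Look for increased absolute Alexa 647 signal, since losing DNA raises the ratio by itself.
3. Measure HU per unit DNA. Make three independent matrix extracts, quantify DNA with PicoGreen, and load westerns by equal DNA, with a dilution series to check linearity. Blot for a cytoplasmic protein too, as lysis during extraction would add HU.

You can check one other artefact on existing samples by exciting Alexa 647 directly and comparing thick and thin strands at the same depth, avoiding saturated TOTO-1 pixels and dead cells.

If HU per DNA falls and anti-dsDNA labels the thick strands well, you can claim a compositional change. For now, I'd write that "HU immunolabelling relative to eDNA staining decreased with biofilm age and became concentrated at strand edges."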